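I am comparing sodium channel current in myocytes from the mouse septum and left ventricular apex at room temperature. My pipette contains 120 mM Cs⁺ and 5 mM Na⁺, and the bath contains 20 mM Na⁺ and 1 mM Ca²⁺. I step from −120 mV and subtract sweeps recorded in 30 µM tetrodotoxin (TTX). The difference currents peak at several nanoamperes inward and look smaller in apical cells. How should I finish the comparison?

Keep your solutions and carry on with the standard analysis.

Pipette Cs⁺ causes trouble when you measure the tiny Ca²⁺ current through Na⁺ channels in a Na⁺-free bath. There, a slight Cs⁺ efflux through the same channels can cancel the signal, and an impermeant internal cation is needed. Your bath contains 20 mM Na⁺, which carries nanoamperes of current. Cs⁺ permeates too poorly to matter much at that peak.

1. Confirm that each cell was well clamped. Compensate series resistance, and reject recordings in which the current jumps abruptly to its maximum between neighboring steps.
2. Check that the seal and access remained stable during drug application.
3. At each voltage, subtract the TTX sweep from the control sweep and divide the peak by cell capacitance, since smaller cells can give smaller currents at the same density.
4. Inspect the individual current–voltage curves, then compare regions, accounting for cells that came from the same mouse.

If the difference persists, report a lower Na⁺ current density at the apex under these conditions.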